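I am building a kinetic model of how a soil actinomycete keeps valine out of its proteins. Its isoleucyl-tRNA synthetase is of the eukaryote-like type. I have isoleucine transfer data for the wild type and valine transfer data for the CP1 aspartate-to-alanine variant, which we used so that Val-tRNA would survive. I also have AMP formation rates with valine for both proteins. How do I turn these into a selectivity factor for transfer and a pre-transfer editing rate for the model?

Dividing your two transfer rates could give the model a roughly threefold selectivity that does not exist. You changed both the protein and the amino acid, and this substitution can slow transfer and overall charging severalfold despite its distance from the synthetic site. The *E. coli* enzyme keeps its transfer rate when mutated, but yours may not.

The essential missing measurement is isoleucine transfer by the variant.

1. Plan around one third of the wild-type rate. Steady-state charging cannot supply the answer, because it may be limited by product release.
2. Preform the isoleucyl-adenylate on the variant and add limiting labelled tRNA. Quench one sample at three wild-type half-lives (each 0.693/k) and another at about forty.
3. Take their background-corrected ratio, f, early over late. Expect 0.5 for threefold slowing or 0.88 for none. Calculate k = −ln(1 − f)/t from the earlier time.
4. Collect points at 0.25, 0.5, 1, 2 and 4 variant half-lives and fit y = y₀ + A(1 − exp(−kt)). Verify that the curve plateaus and that twice the enzyme gives the same k. Apply both checks to your valine data too.
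5. Enter k(Ile)/k(Val), both from the variant, as the transfer selectivity.

Your AMP comparison has the same weakness, since a drop in the variant can combine lost editing with slower cycling. Run parallel steady-state reactions with the variant and valine, following AMP in one and Val-tRNA in the other. If the rates are about equal, pre-transfer editing is undetectable. If AMP forms faster, use k(AMP) − k(Val-tRNA), and run a tRNA-free control to test its dependence on tRNA. Label these parameters as the variant's.

Please do not simply multiply your valine rate by three. That factor has little evidence behind it and no known mechanism. It only helps you choose times, and your isoleucine curve will show whether it applies.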